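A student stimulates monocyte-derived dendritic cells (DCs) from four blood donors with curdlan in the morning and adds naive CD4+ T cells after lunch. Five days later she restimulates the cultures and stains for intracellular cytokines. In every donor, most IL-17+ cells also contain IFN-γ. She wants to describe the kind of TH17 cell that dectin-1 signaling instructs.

Before assigning this phenotype to dectin-1, vary how long the DCs are primed, because that interval can reverse the result. DCs need many hours to make integrin β8, which helps release the active TGF-β that restrains IFN-γ. T cells added early start responding without it, and five days together do not compensate. Donors handled on one schedule all share the bias.

1. Prime each donor's DCs for 3 h and 48 h, keeping unstimulated controls.
2. Measure active TGF-β with reporter cells at several times, including at T cell addition. An ELISA on acid-treated supernatant shows only total TGF-β.
3. Co-culture 1:1 with naive T cells for five days. Include short-primed wells with active TGF-β1 (20 ng/ml) and long-primed wells with antibody blocking TGF-β receptor II (5 µg/ml).
4. Restimulate, then report total IL-17+ frequency and double-positive cells divided by all IL-17+ cells.

If timing is responsible, long priming or added TGF-β1 makes co-producers a minority, while blockade restores their majority. State the priming time in every conclusion. The evidence for 48 h is limited, so confirm it with your reporter time course.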